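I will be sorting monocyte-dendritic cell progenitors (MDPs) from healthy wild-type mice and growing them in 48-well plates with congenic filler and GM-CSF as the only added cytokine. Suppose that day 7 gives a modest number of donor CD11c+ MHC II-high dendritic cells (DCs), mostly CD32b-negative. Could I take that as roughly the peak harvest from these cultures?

A modest result at one customary time can mean that the material is slow and most of its response lies ahead. Aged rat brain slices, for example, seem poor at weakening their synapses four hours after cutting, but nearly catch up with younger ones by six.

For that to mislead you, your cells would have to be slower than those behind the schedule. Granulocyte-monocyte progenitors are: their mainly CD32b-positive DCs peak after the second week, so they need a three-week culture.

You are starting with normal MDPs in GM-CSF, the very cells that the standard harvest mainly captures. Their DCs peak by about day 7 and are mostly CD32b-negative then. So yes, accept the yield. Collect the loose cells by gentle pipetting on day 7 and sort as planned.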